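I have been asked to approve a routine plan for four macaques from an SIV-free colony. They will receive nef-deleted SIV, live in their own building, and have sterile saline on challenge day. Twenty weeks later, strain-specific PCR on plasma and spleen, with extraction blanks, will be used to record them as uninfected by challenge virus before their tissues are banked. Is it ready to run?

Contamination at the bench is the usual objection, and the blanks will monitor that.

What I notice is one final test standing for months of history, when early differences can even out. Boxes of insect feed can overheat midway through rearing and still match cooler boxes at harvest. Likewise, a challenged vaccinee can be infected, suppress the virus and test PCR-negative, leaving only Nef-specific T cells or Nef staining to suggest what happened.

That requires an early infection for the immune system to erase. These four get saline and live apart, so they never meet challenge virus. However long the wait, there is no such episode to lose.

The plan is ready. I'll approve the PCR as written and bank the tissues as vaccine-only material.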